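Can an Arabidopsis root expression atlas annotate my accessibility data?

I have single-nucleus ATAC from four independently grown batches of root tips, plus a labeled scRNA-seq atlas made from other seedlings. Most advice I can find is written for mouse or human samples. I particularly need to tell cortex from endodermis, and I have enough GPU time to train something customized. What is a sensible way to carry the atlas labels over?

Use an unsupervised integration, and follow it with a nearest-neighbor classifier. For GLUE, link peaks to gene bodies and promoters using your Arabidopsis annotation, supply count matrices, and train without cell identities. Then fit kNN with k = 30 on the embedded atlas and predict your nuclei.

The tempting customization is a classification head that pushes cortex and endodermis apart during training. That head learns only from RNA cells, so it can succeed while ATAC nuclei land in the wrong places. Most methods gain nothing reliable from it, and GLUE tends to lose accuracy even where both datasets contain the type.

This expectation rests on mammalian tissues, so it is worth spending your GPU time on a root check. Annotate some nuclei independently of the transfer. Add λ times the RNA cross-entropy to the usual loss, select λ on two batches, and compare it with zero on the remaining two, keeping seeds and kNN unchanged. Switch only if average recall across shared types rises by more than reruns fluctuate. If you cannot get ATAC annotations, stay with the default.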